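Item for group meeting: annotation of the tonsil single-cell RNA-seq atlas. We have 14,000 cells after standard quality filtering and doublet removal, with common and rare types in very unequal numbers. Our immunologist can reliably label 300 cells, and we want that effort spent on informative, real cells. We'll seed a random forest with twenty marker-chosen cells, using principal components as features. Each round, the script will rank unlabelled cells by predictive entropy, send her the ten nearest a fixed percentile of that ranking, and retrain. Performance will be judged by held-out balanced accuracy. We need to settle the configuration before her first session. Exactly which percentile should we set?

The choice is between querying the most uncertain cells and backing down the ranking to avoid artefacts. The argument for backing down is that doublets and damaged cells can have mixed profiles and high entropy. Here both have already been filtered. Some will survive, but a random forest's entropy measures disagreement among trees, and with only twenty starting labels much of that disagreement should come from real populations that are poorly represented in training. Those are the cells that balanced accuracy rewards finding.

A lower percentile also has a definite cost. With about 14,000 candidates, the 95th percentile skips roughly 700 of the most uncertain cells each round, and the 75th skips about 3,500. A rare type of fifty cells could lie entirely in the skipped group, while labelling goes to common types that are already handled reasonably well.

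Tonsil contains continuous states, particularly among germinal centre B cells, so the top of the ranking could include ambiguous intermediates. However, the immunologist can label reliably, and boundary cells are useful for training. Redundancy within a batch is possible, but retraining after every ten labels limits the waste over about 28 rounds. A type missing from the seed could be confidently misclassified, though lowering the percentile would not reliably find it either, and choosing seeds by markers already reduces that risk.

None of these concerns justifies avoiding the top of the ranking. Set the 100th percentile, with entropy ranked from low to high, so that she receives the ten highest-entropy unlabelled cells each round. This is very likely a sound setting, although a nearby percentile could perform similarly, and the plan can otherwise go ahead as described.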